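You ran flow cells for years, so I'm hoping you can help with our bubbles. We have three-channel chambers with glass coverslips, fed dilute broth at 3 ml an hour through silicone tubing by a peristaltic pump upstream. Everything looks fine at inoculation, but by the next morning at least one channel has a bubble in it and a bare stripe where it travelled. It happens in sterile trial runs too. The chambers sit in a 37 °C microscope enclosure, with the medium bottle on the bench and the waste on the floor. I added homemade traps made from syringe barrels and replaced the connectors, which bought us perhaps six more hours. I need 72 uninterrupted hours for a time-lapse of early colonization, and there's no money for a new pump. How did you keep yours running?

My best bet is that your medium is degassing as it warms. Broth saturated with air at room temperature holds more than it can keep at 37 °C, and traps miss gas that comes out of solution downstream. Your waste line makes this worse by siphoning, which puts the chambers under suction.

I would make these changes together:

1. Keep the medium warm. Stand the bottle in a water bath at 39 to 40 °C, vented through a sterile filter. Move it there while still warm from the autoclave, or equilibrate it overnight with stirring. Keep the run to the enclosure short, since cooled medium picks up air again through silicone.

2. Raise the waste. Put the outlet 10 to 20 cm above the chambers, dripping freely into a vented bottle. Slight positive pressure stops air being drawn through tubing and joints. Check the coverslip seals afterwards.

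3. Move the traps inside the enclosure, immediately before the chambers. Put about half a metre of coiled tubing ahead of each, so the medium warms before reaching the trap. Start them upright and nearly full.

4. Raise the feed bottle above the pump to reduce suction at the inlet. Prime quickly with warm medium, tap bubbles out of every connector, and run overnight before inoculating.

Try a sterile run and watch where any gas first appears. Bubbles before the pump suggest a leaking joint or blocked bottle vent, while repeated failure of one channel points to its seal. To find a leak, clamp the outlet, submerge the empty chamber and gently push in air with a syringe.

If bubbles persist, replace the silicone between bottle and enclosure with less permeable tubing, such as PharMed or FEP, keeping a suitable flexible section in the pump head. For the time-lapse itself, load at least a litre, since three channels at 3 ml an hour each use about 650 ml, and record several positions per channel.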